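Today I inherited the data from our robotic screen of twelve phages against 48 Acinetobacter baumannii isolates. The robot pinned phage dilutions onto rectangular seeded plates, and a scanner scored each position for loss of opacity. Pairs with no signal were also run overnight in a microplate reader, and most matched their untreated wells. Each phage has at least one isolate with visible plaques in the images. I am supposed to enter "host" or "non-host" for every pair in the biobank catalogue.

Both instruments measure loss of bacteria, but the catalogue asks whether new phage is made. In this species, that can happen in broth with an intact lawn and a normal growth curve. Even scanner hits are undecided if they contain no individual plaques.

So I need to count progeny for every plaqueless pair, and the images already give me an indicator for each phage. I'll seed triplicate 6 ml LB cultures at 1:100, add 10^4 PFU/ml and shake at 37°C for three days, splitting 1:100 daily. Filtrates from each day go onto the indicator. I also need a known host, a cell-free tube for carryover, and phage-free cultures in case prophages or inhibitors mark the indicator.

Two splits reduce my input to around 1 PFU/ml, so plentiful plaques at the end, with clean controls, mean replication. A late or lone positive could be a mutant, and I'll redo it from stock. The catalogue gets separate agar and broth fields, with "no infection detected" where the phage washes out but flourishes on its known host.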